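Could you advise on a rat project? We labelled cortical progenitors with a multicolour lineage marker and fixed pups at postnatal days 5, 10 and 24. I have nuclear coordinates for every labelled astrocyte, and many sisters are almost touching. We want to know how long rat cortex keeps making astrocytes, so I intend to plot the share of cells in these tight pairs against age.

Base that timeline on the percentage of labelled astrocytes positive for Ki67 or a short EdU pulse. In mouse cortex, roughly a fifth sit in tight sister pairs at days 4, 7 and 21 alike, although division has almost ended by day 21. Sisters separate less with age, and many apparently remain together, so counting pairs greatly exaggerates late proliferation. Rats may differ, which you can check by plotting pairs and Ki67 side by side. If Ki67 falls while pairs persist, report the pairs only as spatial arrangement.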